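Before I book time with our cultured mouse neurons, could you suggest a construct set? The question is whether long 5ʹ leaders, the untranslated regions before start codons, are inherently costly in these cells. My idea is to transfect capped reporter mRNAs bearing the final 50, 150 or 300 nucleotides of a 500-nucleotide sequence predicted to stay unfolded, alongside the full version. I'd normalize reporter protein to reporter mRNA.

Give every construct identical first 50 nucleotides and an identical start codon context. Vary the interior, avoiding folding and upstream start codons, and design two unrelated interiors for the longest length.

Low folding alone is insufficient in budding yeast reporters. There, growth from 50 to 500 nucleotides cuts translation about eightfold, versus twofold with the cap end fixed and repressive cytosine-rich motifs excluded. Neurons needn't share those motifs, but sequence effects of their own would masquerade as length in your truncations.

Transfect the two longest first, and redesign if their protein per mRNA differs.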